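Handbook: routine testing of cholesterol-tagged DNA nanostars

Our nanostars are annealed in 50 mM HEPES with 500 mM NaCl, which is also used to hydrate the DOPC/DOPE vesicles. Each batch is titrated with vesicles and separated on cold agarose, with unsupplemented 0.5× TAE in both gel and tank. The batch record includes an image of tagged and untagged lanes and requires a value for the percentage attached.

1. Keep the established buffers. Magnesium can mimic anchoring by linking DNA to zwitterionic membranes, but none of these solutions contains it, so extra washes would serve no purpose.
2. Inspect the untagged lanes and band sharpness. Performance is inconsistent between laboratories, so confirm that bands are defined and untagged stars remain unshifted at the highest lipid dose.
3. Record 100 × (1 − I/I₀), where I is the free-band signal with vesicles and I₀ is the signal without them. This usual calculation applies because attached stars leave the free band.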